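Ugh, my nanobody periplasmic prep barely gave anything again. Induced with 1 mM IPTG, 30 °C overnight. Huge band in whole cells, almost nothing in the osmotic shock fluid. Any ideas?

My best bet is that expression is outrunning export and the nanobody is aggregating. Lyse the shocked cells, spin at 16,000 × g for 20 minutes, and run equal culture equivalents of soluble, insoluble, sucrose and shock fractions.

1. If it's insoluble, slow expression down. Induce at an OD600 of 0.6 to 0.8 with 0.1 mM IPTG, then grow overnight at 18 to 20 °C. A band about 2 kDa too large suggests an uncleaved signal peptide.

2. If it's soluble but still in the cells, extraction is probably incomplete. Resuspend a fresh pellet from one liter in 15 mL of cold TES (0.2 M Tris pH 8, 0.5 mM EDTA, 0.5 M sucrose) and mix for an hour. Add 30 mL of fourfold diluted TES, mix for 45 minutes and spin. Add 5 mM magnesium chloride before nickel purification to tie up the EDTA.

3. If it's in the sucrose fraction, pool that with the shock fluid. Check the medium too, as nanobodies often leak overnight.

Try purifying your existing extract anyway, since a useful yield can look faint when dilute. If gentler induction fails, remove the signal peptide and express it in SHuffle cells, which allow cytoplasmic disulfide formation.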